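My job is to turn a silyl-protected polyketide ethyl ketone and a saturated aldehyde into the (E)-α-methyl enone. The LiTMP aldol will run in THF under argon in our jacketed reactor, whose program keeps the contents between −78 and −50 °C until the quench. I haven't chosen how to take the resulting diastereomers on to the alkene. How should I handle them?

The usual course is to pool them, which relies on a mixture giving essentially one product. That can fail when earlier conditions favour components that react less selectively. In this chemistry, enolates warmed above −30 °C can end up as roughly 3:1 E/Z, probably through a changed aldol mixture.

But that requires warming which my enolate won't experience. The reactor's ceiling of −50 °C applies to the solution itself, and those conditions give excellent E selectivity from pooled adducts.

I'll combine the diastereomers and acetylate with 4 equivalents of acetic anhydride and 5 of DMAP at 0 °C for 30 minutes. After purification, they'll get 35 equivalents of DBU in THF overnight at room temperature.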